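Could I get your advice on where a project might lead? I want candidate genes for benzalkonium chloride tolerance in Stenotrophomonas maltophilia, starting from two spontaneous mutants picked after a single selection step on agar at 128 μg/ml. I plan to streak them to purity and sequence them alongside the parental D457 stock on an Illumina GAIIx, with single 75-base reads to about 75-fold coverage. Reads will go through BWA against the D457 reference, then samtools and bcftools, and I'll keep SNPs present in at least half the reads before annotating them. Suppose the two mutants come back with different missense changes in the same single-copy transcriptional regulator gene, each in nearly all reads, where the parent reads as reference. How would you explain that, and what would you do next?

What stands out is that the two changes are different but fall in the same gene. Identical changes could mean you had picked siblings, whereas different ones mean two separate mutational events. With roughly 4,000 genes in the genome, and probably only a few new mutations per isolate, hitting the same one twice by chance is very unlikely.

Could the calls be errors, or differences your stock already carried? At about 75-fold coverage, random miscalls will not put the same wrong base in nearly every read. Misalignment is unlikely in a single-copy gene, and a systematic error or an old difference from the reference should also appear in the parent and the other mutant. Yet the parent reads as reference, and each mutant has its own change. The variants could have existed in rare cells before plating, but that is how spontaneous mutants normally arise, so it would not weaken the link to tolerance.

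I would take these as real mutations and the regulator as a strong candidate. The likeliest explanation is that both substitutions impair a repressor, raising expression of an efflux pump that exports benzalkonium chloride. In this organism I would first think of SmeT and the SmeDEF pump, though your annotation will tell you which regulator you have. Look at whether the changes fall in its DNA-binding or ligand-binding domain, and which genes lie next to it.

Next, I would measure benzalkonium chloride MICs for both mutants alongside the parent, and compare expression of the likely target genes by RT-qPCR in cells grown without the biocide. Then put the wild-type regulator back into each mutant, with an empty-vector control. If target expression and the MIC both fall towards parental levels, you will have good evidence that the altered regulator causes the tolerance.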